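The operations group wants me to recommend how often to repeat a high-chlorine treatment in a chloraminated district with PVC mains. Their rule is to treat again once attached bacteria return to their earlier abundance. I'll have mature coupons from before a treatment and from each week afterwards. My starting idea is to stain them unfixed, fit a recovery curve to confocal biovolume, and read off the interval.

If biovolume trails the cells, I'll recommend too long a gap. That risk is known from one chloraminated supply: at high biomass, clusters can look hollow and biovolume can miss high counts and ATP, although it can still register chlorine losses.

I therefore need to divide all coupons, baseline included, between imaging and counting. The counting piece gets sonicated for 3 minutes in 50 mL of filtered, dechlorinated tap water, scraped, and rinsed with 10 mL. After sonicating the scraper for 1 minute in 5 mL, I'll pool the liquids and determine intracellular ATP and flow-cytometric total and intact cells per area.

Why would the images fall short? Dye may fail to reach the interiors, though dim cores could also be cavities or lost light. Alternatively, the matrix, which supplies most of the signal, may really recover more slowly than the cells. None of these is established as the cause. My plan is the same under each, because counts and ATP reveal the increase regardless.

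I'll set the interval by when those measurements regain their pretreatment levels.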